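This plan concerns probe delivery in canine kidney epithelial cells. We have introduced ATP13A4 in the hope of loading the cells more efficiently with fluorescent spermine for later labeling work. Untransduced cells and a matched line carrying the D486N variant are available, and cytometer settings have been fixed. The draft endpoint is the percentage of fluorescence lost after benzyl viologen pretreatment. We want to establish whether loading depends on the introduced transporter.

The draft endpoint could label loading as transporter-independent even if ATP13A4 drives nearly all of it. Although benzyl viologen reduces native polyamine entry in certain cells, overexpressers of another line can remain as bright as vehicle controls. It may act on an upstream step that varies between cell types, but this is unproven.

We will instead compete for uptake with 10 µM methylglyoxal bis(guanylhydrazone), known as MGBG, added 30 minutes before a two-hour incubation with 1 µM BODIPY-spermine. Each line will have matching vehicle wells. We will use heat-inactivated serum, omit aminoguanidine, wash before acquisition and monitor viability, since overexpression sensitizes cells to MGBG.

After background correction, dependence will be judged from wild-type vehicle minus inactive mutant vehicle. Fractional blockade will equal 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

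Support for this approach comes from a single human overexpression background, so an initial run will test both drugs in the canine cells. MGBG has other targets and may block incompletely. If the drugs and the genetic comparison disagree, the genetic comparison will decide.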